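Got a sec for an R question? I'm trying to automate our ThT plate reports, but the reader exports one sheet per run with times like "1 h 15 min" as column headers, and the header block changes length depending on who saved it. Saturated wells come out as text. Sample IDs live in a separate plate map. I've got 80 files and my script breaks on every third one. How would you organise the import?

I'd write one function that finds the data by content and returns a long table. Read each sheet with `readxl::read_excel(path, col_names = FALSE, col_types = "text")`, then locate the header as the first row containing several time labels.

After `pivot_longer()`, extract hours and minutes separately using `"\\d+(?=\\s*h)"` and `"\\d+(?=\\s*min)"`, treating a missing part as zero, since "1 h" and "15 min" may appear alone. Flag saturated readings before converting to numbers, and count them as above threshold so strong positives don't disappear.

Standardise well names (A1 versus A01), join the plate map by run and well, and check for unmatched wells with `anti_join()`.

Finally, map the function over all 80 files with `purrr::safely()`, logging filenames and errors so you can see every remaining failure at once.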